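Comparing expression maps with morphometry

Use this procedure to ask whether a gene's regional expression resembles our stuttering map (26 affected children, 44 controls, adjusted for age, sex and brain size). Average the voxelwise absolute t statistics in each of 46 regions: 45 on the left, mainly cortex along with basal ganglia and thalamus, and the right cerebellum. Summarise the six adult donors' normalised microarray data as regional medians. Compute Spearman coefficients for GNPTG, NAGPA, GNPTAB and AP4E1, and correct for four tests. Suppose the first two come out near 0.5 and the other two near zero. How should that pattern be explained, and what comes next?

The cerebellum and deep nuclei deserve a look first, because their expression differs markedly from cortex. Spearman's coefficient limits their leverage, however, since an extreme value becomes merely the top or bottom rank. With 46 regions, one region ranked highest on both maps contributes only about 0.06 when the rest are unrelated. Five or six would give roughly 0.3 to 0.35, and only if all sat at matching extremes of both expression and the t map. Cerebellum, striatum and thalamus differ from each other too, so that alignment is unlikely. They could shift your coefficients, but 0.5 would still need agreement within cortex.

Spatial dependence matters more for your confidence in the result. A coefficient of 0.5 gives a nominal p of about 0.0004, comfortably surviving four tests. Neighbouring regions resemble each other, though, and if the effective sample were nearer 20, p would be about 0.025 before correction. The resemblance would remain, but the evidence against chance would be weaker.

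There is also the question of specificity. Many genes share broad cortical gradients, so GNPTG and NAGPA may be reporting one pattern. Their common role in lysosomal enzyme targeting makes that interesting, without making them independent confirmations. Nor does a zero for GNPTAB contradict it, since subunits of one enzyme need not have matching transcript maps, and a flat or poorly measured profile correlates with little.

I would read the pattern as a moderate, probably largely cortical resemblance: regions expressing more GNPTG and NAGPA in adults show stronger group differences, in either direction, in your children. That suggests regional vulnerability without establishing it, and does not exclude the other two genes. Next, test against spatially constrained nulls and permuted group labels, and rank both genes against the rest of the transcriptome. Confirm with cortex alone, leave out each donor in turn, and inspect signed effects.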